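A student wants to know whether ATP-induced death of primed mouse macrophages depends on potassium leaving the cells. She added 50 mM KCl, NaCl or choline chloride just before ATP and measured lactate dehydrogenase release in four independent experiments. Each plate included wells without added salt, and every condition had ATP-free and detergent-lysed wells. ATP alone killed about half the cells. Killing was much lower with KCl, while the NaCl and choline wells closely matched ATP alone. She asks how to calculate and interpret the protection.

Start with what a well reports. In salt condition s, let S be spontaneous release and M be release after detergent. If ATP kills a fraction f of the remaining cells, the signal is R = S + f(M − S). Therefore,

f(s) = (R − S)/(M − S).

Adding KCl raises potassium, but it also raises chloride, ionic strength and osmolarity. As a simple model, let the general salt effects multiply killing by g and the potassium-specific effect multiply it by k. Then

f(control salt) = f(no addition) × g,

f(KCl) = f(no addition) × g × k.

Dividing gives k = f(KCl)/f(control salt).

This division becomes uninformative when g approaches zero. That can happen in killing by amoebae, where 50 mM of a control salt may itself prevent most lysis. Both readings then lie near the floor, and selectivity has to be found by titrating each salt and comparing half-inhibitory concentrations.

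Here, both controls match ATP alone, so g is about one. With half the cells dying, the assay had ample room to reveal protection by either. The ordinary single-dose comparison is sound, and she can use the plates she has.

1. Calculate f for each condition from its own spontaneous and detergent readings.
2. Average replicate wells within each experiment.
3. Calculate percent protection as 100 × (1 − k), separately against NaCl and choline.
4. Report the mean and 95% confidence interval for each comparison, treating the four experiments as the replicates.

Intervals lying above zero support potassium-selective protection at 50 mM, consistent with a requirement for efflux. No titration is needed for that conclusion. To strengthen the mechanistic claim, she should confirm that the cells lose potassium before they lyse.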